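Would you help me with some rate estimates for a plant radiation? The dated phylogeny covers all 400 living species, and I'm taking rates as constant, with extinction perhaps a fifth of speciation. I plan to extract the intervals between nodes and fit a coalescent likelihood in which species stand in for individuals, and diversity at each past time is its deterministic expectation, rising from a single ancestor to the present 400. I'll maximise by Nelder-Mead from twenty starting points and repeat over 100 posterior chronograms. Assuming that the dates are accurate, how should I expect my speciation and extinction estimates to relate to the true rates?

In this likelihood, diversity at time t before the present is 400 exp(−rt), where r is speciation minus extinction, and each pair of lineages merges at about twice the speciation rate divided by that diversity. Recent nodes therefore inform speciation, while the change in merging rate with depth informs r. Extinction is obtained from their difference.

The assumption to weigh is the smooth diversity curve. A real clade grows erratically while it has only a few species, so its oldest intervals may fit that curve poorly. This would seriously distort the estimates if much of the branching happened at low diversity, as in a small clade, or if extinction were close to speciation and fluctuations stayed large. Your case is favourable on both counts. Only about 20 of the 399 nodes date from when the tree had 20 or fewer lineages, and three quarters arose after it had 100, when departures from the curve are roughly 10% or less. The oldest nodes have extra leverage on r, so they add some scatter and may shift it by several percent, but that is comparable to ordinary sampling error.

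That sampling error matters much more for extinction, because it is a small difference between two larger quantities. If speciation is 1 and r is 0.8, an error of 0.1 in their difference is half the extinction rate. Twenty starts should be ample for two parameters. The posterior chronograms capture only uncertainty in the tree, so their spread should not serve as the full interval for either rate.

Expect speciation and net diversification to come out close to their true values, typically within roughly 10–20%. Extinction should be correctly identified as well below speciation, but imprecisely, with a fitted ratio anywhere from zero to about 0.4 or 0.5 being unsurprising.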